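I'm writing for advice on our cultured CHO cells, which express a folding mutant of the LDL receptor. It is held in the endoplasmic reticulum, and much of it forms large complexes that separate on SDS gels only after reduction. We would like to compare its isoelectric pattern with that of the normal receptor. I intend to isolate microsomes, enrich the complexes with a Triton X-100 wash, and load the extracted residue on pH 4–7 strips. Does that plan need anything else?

Your complexes are both disulfide-linked and membrane-anchored. In yeast, Triton can enlarge such material beyond what focusing buffer will dissolve, stranding it in the final pellet. Keep your microsomes detergent-free, then dissolve them directly in 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT, allowing an hour at room temperature. Whether CHO material behaves likewise is uncertain, so process one Triton-washed aliquot alongside. Spin both at 16,000 × g for 45 minutes and compare equal proportions of pellets and supernatants on a reducing immunoblot.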